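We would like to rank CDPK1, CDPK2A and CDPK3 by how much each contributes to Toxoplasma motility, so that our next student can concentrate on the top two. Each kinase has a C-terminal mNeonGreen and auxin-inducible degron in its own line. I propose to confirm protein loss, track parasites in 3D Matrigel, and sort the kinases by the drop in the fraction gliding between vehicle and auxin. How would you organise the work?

Use a degron-HA line for CDPK2A, and include the untagged parent in every session. CDPK2A could otherwise come last for the wrong reason. Its mNeonGreen degron is known, in one line at least, to lower baseline gliding and leave no further drop with auxin, even though the protein is depleted. With HA, gliding starts at the parental level and auxin cuts the moving fraction by about half. The fluorescent degron does not hide the CDPK1 or CDPK3 response.

1. Verify depletion in each line by immunoblot, starting with 500 µM IAA for 3 hours.
2. Film every line and the parent with vehicle and auxin, in three or more biological replicates. Score the fraction moving, since speed misses the CDPK2A defect.
3. Retain lines that match the parent when uninduced or respond to auxin more than it does. Report baselines beside the drops, because a low start may understate a contribution.
4. Leave any low, unresponsive line unranked.

Keep your CDPK1 and CDPK3 lines once they pass, and choose the student's two kinases after the HA line has been measured.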